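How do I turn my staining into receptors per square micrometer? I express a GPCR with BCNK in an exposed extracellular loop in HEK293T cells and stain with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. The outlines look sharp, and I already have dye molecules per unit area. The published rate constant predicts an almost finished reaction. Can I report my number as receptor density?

**Best answer:** You could be about fivefold too low. On live cells, labeling slows after a 1-2 minute burst, leaving roughly a fifth of exposed sites labeled despite what solution kinetics predict. Extra time, warmth or dye gives diminishing returns, and more dye can harm cells.

Fuse eGFP to the cytoplasmic tail. Measure the molecular brightness, B, of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy. For each membrane channel, calculate N = mean counts / (pixel dwell time × B). Divide your density by the labeled fraction, N(dye) / [N(eGFP)/0.8]. Results vary between labs, so check your own fraction.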